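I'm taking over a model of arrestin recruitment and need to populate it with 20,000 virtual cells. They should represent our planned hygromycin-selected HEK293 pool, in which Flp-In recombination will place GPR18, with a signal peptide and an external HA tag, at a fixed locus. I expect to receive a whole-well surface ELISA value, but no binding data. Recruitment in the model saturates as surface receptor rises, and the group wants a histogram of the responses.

The routine move is to give all 20,000 cells the ELISA average, but that erases the differences my histogram should show. GPR18 levels in HEK293 Flp-In pools vary widely and include undetectable ones, even with a signal peptide boosting expression. I'd be simulating too many receptor-bearing cells and none of the really bright ones.

There's no settled figure for the width of that spread, so I need our own. I'll request HA staining of live cells on ice, since the model uses surface receptor, with untransfected parents run through the cytometer to mark the detection threshold. If the whole pool barely clears them, we'll improve detection. A lone tight positive peak would let me keep the average.

Otherwise I'll try the measured distribution first. I'll remove background, turn anything below zero into zero, and divide by the mean of all cells, zeros included. Relative units will have to do, because absolute counts would need a validated binding ligand. Then I'll draw 20,000 values with replacement and calculate recruitment separately for each.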